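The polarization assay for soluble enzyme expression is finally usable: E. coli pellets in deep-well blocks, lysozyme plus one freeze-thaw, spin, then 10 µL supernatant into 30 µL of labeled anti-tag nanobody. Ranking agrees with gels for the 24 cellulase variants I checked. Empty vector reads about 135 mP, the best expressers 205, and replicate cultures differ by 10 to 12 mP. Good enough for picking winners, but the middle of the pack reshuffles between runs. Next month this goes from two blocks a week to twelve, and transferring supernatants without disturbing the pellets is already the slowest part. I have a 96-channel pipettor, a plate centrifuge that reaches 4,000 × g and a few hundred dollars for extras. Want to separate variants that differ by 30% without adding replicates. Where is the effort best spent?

I'd put the effort into lysis, starting with a nuclease. Lysozyme and freeze-thaw release long chromosomal DNA, which makes pellets loose and supernatants stringy, so it could explain both the slow transfers and much of the scatter.

Add DNase I at 10 to 20 µg/mL with 5 mM MgCl2 and 0.5 mM CaCl2, leaving out EDTA. Include 0.1% Triton X-100 for more even lysis, resuspend thoroughly, and shake for 20 to 30 minutes at room temperature after thawing. Benzonase at 10 U/mL also works, but DNase I better suits your budget. Spin at 4,000 × g for 20 minutes, then aspirate slowly with the 96-channel at a fixed height well above the pellets. Lysing in 300 µL or more gives you clearance. Filter plates are the fallback, but twelve a week would soon exhaust your money.

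Before scaling up, split one culture across a block, pellet it, and lyse half each way. Include empty vector, assay each supernatant twice, and read the plate twice. Disagreement between reads calls for more flashes or more probe, between duplicate transfers points to pipetting or mixing, and between lysates points to extraction. If all three are tight, the variation comes from growth, so use saturated starters, autoinduction medium and consistent aeration. Record OD600 at harvest either way.

Your window is only 70 mP, so a 30% difference in the middle is probably 10 mP or less, and you need a standard deviation near 3 mP. Run a dilution series of your best lysate in empty-vector lysate on every plate, and rank by interpolated amount to reduce drift between runs. If your best expressers sit near the plateau, dilute the samples.

Also read the nanobody in lysis buffer alone: a value well below 135 mP means you may gain window by reducing background. DNA and RNA left in clear supernatant can slow the free probe's tumbling, particularly with a long-lifetime or cationic dye. If empty vector still reads high after DNase I, see whether adding RNase A at 50 µg/mL and digesting longer lowers it, then try more salt to reduce background binding.

Finally, recheck a few of your 24 variants on a gel, since better lysis can change the ranking.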